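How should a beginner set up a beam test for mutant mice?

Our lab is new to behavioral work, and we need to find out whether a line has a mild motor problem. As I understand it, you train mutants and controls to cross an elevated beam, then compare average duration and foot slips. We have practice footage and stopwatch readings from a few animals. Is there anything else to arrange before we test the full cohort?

Arrange to score crossing style before anything else. Mice that struggle to walk a beam can sometimes crawl it just as fast, so your averages could match despite a real deficit.

Pilot a series such as 12, 10, 8 and 6 mm. Keep the whole range, because some lines differ only in the middle and others only at the narrow end. Give two days of training and film three trials per size, starting wide.

Have a blinded observer assign each trial to walk (paws on top, belly off the beam), crawl (belly dragged or sides gripped) or fail (fell, jumped or was rescued). Walking success is walks over attempts, including failures. At each size, use Fisher's exact test on the numbers of mice that did and did not walk most trials, with a cutoff of 0.05 divided by the number of sizes. Then present durations and slips by style.

Extra crawling at similar speed suggests a masked deficit, but check weight and strength and confirm with another gait task. Experience differs among labs, so see whether crawling actually costs your mice time on a given beam.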